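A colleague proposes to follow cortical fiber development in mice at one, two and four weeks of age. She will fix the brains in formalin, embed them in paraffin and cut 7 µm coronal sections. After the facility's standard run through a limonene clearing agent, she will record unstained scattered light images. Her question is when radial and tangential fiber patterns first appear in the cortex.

The change that matters most is to image before clearing. Thin human brain sections, or some of them at least, show gray matter orientations in paraffin and lose them after xylene, although their white matter still reads well. She has a different species, solvent and thickness, so the same loss is a possibility to test. If it occurred, she could mistake an empty cortical map for fibers that had not yet grown, and a crisp corpus callosum would falsely reassure her.

She should scan a spare from each age in wax, using a much shorter exposure to accommodate its brightness. She should then clear it, raise the exposure to just under saturation and repeat the scan. The signal has survived if the cortex still shows distinct paired peaks, with directions shared by nearby pixels and independent of scratches.

Stained rescans are also worth trying, as Luxol fast blue or hematoxylin and eosin gives at least partial recovery in human gray matter.

I recommend proceeding, with all three ages scanned and compared in paraffin.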